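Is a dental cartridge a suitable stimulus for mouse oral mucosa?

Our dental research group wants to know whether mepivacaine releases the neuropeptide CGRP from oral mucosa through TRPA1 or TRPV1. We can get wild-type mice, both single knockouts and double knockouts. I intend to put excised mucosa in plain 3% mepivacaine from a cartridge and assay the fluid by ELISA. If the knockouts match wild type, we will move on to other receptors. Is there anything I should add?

**Best answer**

Add a concentration series in both normal and knockout tissue. Your cartridge is about 100 mM, and a match at that strength alone would not justify abandoning these channels.

Lidocaine shows why. Applied to mouse sciatic nerve at 10 mM, it evokes CGRP release that is mostly lost without either channel and gone without both. At 30 mM, knockouts respond because the drug now releases peptide by a route that bypasses both channels. Wild-type release, oddly, goes down. The result is that double knockouts look like controls, even though the channels are essential at the lower dose.

Mepivacaine on mucosa may or may not follow that pattern, so I wouldn't take either number on trust. Find your own working concentration this way:

1. Dissolve mepivacaine hydrochloride in synthetic interstitial fluid at, say, 1, 3, 10, 20 and 30 mM. Adjust each solution to pH 7.4, check that it stays clear, and include a buffer control. Cartridge solutions are acidic, which would add another stimulus.
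2. Assign similar pieces of wild-type and double-knockout mucosa to every concentration, using several animals of each genotype.
3. Collect a baseline, then stimulate each piece once. Five minutes for each period at 32°C is a reasonable place to start.
4. Subtract baseline release, normalize to tissue weight, and plot both genotypes against dose.
5. Look for wild-type release falling as the dose rises, and for release in the double knockouts. The first is a warning sign, and the second shows secretion that needs neither channel.
6. Choose the dose with the clearest separation between genotypes, allowing for scatter. This matters more than which dose gives the highest ELISA reading.

Run the series before deciding about other receptors, and if it separates the genotypes, test your single knockouts at the best concentration.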